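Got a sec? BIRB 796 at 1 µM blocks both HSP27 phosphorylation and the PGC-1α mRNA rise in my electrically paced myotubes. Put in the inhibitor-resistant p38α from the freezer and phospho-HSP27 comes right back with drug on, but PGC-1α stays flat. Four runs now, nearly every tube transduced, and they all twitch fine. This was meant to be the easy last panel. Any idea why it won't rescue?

My bet is p38γ. At 1 µM, BIRB 796 inhibits it as well as p38α and p38β, and γ is abundant in muscle and linked to contraction-induced PGC-1α. HSP27 phosphorylation reports p38α acting through MK2, so your construct works, but restoring α alone isn't enough.

The quickest test is to pace with 0.1 and 1 µM BIRB 796 side by side, plus about 1 µM VX-745, which spares γ and δ. Preincubate BIRB for one to two hours because it binds slowly. If low BIRB and VX-745 abolish phospho-HSP27 but leave the PGC-1α rise, knock down p38γ (Mapk12) with two siRNAs, transfecting after fusion so that you don't disturb differentiation. A validated inhibitor-resistant p38γ would then make the clean last panel.

If γ knockdown does nothing, try p38δ, then consider an off-target such as JNK2, which you can test with JNK-IN-8. If low BIRB also blocks the rise, look at p38β instead.

Before any of that, check the raw qPCR values from your transduced cells. They should still induce PGC-1α when paced without drug. If they don't, or the unpaced baseline is already high, use less virus, since overexpression may be masking the response. Otherwise, keep those four runs for the figure, because they separate the two outputs nicely.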